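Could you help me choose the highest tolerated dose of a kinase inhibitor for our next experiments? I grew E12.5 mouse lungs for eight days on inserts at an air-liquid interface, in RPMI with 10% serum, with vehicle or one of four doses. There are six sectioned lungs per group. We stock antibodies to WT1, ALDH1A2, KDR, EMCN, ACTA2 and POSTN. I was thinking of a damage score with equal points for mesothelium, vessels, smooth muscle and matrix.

Take the mesothelium out of the score before you rank any doses. After this long in culture, WT1 and ALDH1A2 may fail to outline even a vehicle-treated lung, including its upper surface. Penalizing a broken outline would give healthy explants damage points and could make a harmless dose look toxic.

1. **Begin with the vehicle group.** Stain sections from several independent day-eight lungs for every candidate marker. Put uncultured E14.5 lung, processed identically, in the same run.

2. **Read the E14.5 slides first.** WT1 and ALDH1A2 should trace the lung surface. If they do not, fix the staining. If they work there but fail in vehicle explants, culture is the likely explanation.

3. **Select the panel.** Retain markers that consistently label the expected structures in vehicle lungs. EMCN, ACTA2 and POSTN are likely to pass. KDR is unreliable in these cultures even where endothelium persists, so use EMCN for vessels.

4. **Define normal from those controls.** Grade each retained compartment as 0 for within the vehicle range, 1 for focal departures or 2 for widespread departures, and add the grades.

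5. **Brief the scorers.** Absent, patchy or misplaced WT1 or ALDH1A2 earns no points, even when both agree. Unless the vehicle lungs validate them, enter "mesothelium not assessable."

6. **Test the score blind.** Give scorers coded vehicle sections. If they call these damaged, rewrite the responsible criterion or remove its marker.

7. **Choose the dose.** Score all groups blind, treating each lung as one replicate. Provisionally take the highest dose at and below which scores stay comparable to vehicle, and confirm it in a fresh culture.

These marker problems rest on sparse, qualitative evidence, which is why you should check your own controls. State that your chosen dose is tolerated by the compartments you could assess, and that its effect on mesothelium remains unknown.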